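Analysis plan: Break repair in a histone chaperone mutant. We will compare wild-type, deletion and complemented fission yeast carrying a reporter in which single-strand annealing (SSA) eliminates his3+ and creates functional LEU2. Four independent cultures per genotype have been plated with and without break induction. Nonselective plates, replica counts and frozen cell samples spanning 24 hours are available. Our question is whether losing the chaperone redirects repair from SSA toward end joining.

Pathway assignment will depend on genotyping the His− Leu− class. SSA clones can fail on selective replicas, so counting this class as end joining could create a reproducible but false shift. Support for this effect is narrow, and we will estimate it separately for each genotype.

We will sequence junctions from at least 20 double negatives per genotype, taken from nonselective plates, with parental and Leu+ controls. Complete LEU2 lacking the intervening segment will count as SSA. End joining will require an observed junction, and unsuccessful amplifications will remain unresolved.

The primary outcome is (His− Leu+ count + f × double-negative count) / total colonies, adjusted for uninduced background, where f is the SSA fraction among those tested. We will report its binomial interval. If genotypes match growth, the original classification will stand.

Using the frozen samples, we will quantify cutting against an uncut locus and SSA product against each strain's 24-hour level by qPCR. These will be interpreted jointly, because late cutting also postpones product. Survival, kinetics and junction type will be presented separately, and delay alone will not count as redirection.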